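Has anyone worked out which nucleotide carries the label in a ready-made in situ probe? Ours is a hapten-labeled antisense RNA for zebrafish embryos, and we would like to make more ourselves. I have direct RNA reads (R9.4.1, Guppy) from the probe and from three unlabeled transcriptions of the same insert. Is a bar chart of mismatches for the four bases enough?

No. On that platform, error-prone U can gain the most mismatches even when C is labeled, so subtracting overall background won't rescue the chart.

Work out mismatches / (matches + mismatches) for each well-covered position, then subtract the unlabeled average for that exact position. Rank the results. Your best candidate is the base enriched in the highest 5% relative to both the lowest 5% and the probe as a whole. Support for this approach is limited, so check it with a probe whose labeled base you know.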